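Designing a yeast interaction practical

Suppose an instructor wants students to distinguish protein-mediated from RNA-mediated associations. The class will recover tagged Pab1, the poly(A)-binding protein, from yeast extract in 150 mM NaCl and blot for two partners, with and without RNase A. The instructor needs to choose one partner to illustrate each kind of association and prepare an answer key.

The resistant example takes the most care. A partner released by the ordinary digest can be accepted as RNA-dependent, but one that remains may still be held partly by RNA. In human cells, three partners of overexpressed CERKL show their reliance on RNA when digested at high salt, although neither treatment releases them separately. If salt acts by uncovering protected RNA, other compact particles could mislead in the same way.

Candidates should therefore be screened before the course. Dispense one extract into three pairs of tubes and bring them to 150, 450 and 600 mM NaCl, levels that may need tuning for yeast. Supplement one member of each pair with RNase A at 100 µg/mL and the other with buffer. After matched incubations, immunoprecipitate and calculate partner per unit of Pab1. Loss with salt alone calls for an intermediate concentration, whereas loss requiring both treatments belongs in the key as RNA-dependent at high salt.

For the protein-mediated example, choose a partner that matches its undigested control at all three concentrations.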